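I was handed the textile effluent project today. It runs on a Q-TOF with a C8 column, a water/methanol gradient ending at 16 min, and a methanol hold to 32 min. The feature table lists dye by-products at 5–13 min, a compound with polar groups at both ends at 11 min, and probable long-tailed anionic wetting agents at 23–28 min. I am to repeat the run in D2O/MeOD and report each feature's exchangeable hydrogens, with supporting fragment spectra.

Copying the retention times is tempting, but the wetting agents worry me. Surfactants with a polar head and long apolar tail that sit in the hold can elute up to about 10 min earlier in deuterated eluents. I could end up fragmenting baseline after they have gone. I cannot trust pKa arguments to predict the direction, and the mechanism is unestablished.

First, I will sort the features by structure and by gradient or hold. The dye by-products and the compound with two polar ends elute on the gradient, so they start at ±0.4 min.

Second, and most importantly, every hold feature gets a window from 14 min to beyond its normal time. I will look first at 16–19 min for sharpened, bunched peaks. The late end stays because some may not move.

Third, I need precursors. For n hydrogens on O, N or S, I add (n+1) × 1.00628 to the normal ion for [M+D]⁺, or (n−1) × 1.00628 for [M−D]⁻. I will isolate about 1 m/z and watch for carbon-13 peaks, only 0.0029 Da below a single deuterium shift, which my instrument may not resolve. Everything goes on an inclusion list, since average signals roughly halve and weak negative ions can vanish.

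Fourth, I will run standards, including late surfactants, in both eluents. The large shift is known from one laboratory's C18 column type, so I must check its direction and size on my C8. After plotting deuterated against normal retention, I can narrow the gradient and hold windows separately.

Fifth, I will accept pairs on accurate mass, corresponding fragments and consistent movement of homologues. Counts will come from the precursors, because fragments can pick up deuterium in the collision cell.

If a wetting agent still seems missing, I will search the earlier full scans before lengthening the run.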